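Why would a working drug lower the very signal meant to prove that it works? With stimulants of autophagy, the cell's waste disposal, the answer is known. The process destroys its own marker, LC3, and in highly active cells clearance can outrun formation. Blocking degradation prevents the fall.

I also read about a drug that keeps the receptor CD16a from being clipped off immune cells. Within mouse tumours those cells can nevertheless display less, probably because they make or internalise it differently. Both readouts are balances, mistaken for reports on a single process.

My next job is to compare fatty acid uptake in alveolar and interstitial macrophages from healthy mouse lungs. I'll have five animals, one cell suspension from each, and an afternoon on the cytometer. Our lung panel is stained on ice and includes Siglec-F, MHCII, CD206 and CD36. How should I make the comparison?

Simply reading off CD36 would turn a momentary level into a rate. That goes wrong whenever groups differ in how fast they clear the place being sampled. My sampled place is the membrane, and a population that withdraws more receptor could look falsely sluggish. Unlike degraded LC3, though, this receptor may return, so I can try drawing it out with warmth.

In naive peritoneum, cold staining does reverse the ranking. Small MHCII+CD206+ cells show less CD36 than large residents yet take up more, and MHCII-high cells gain surface CD36 when warmed, probably by trafficking. I can't assume that direction in lung.

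I'll give a million cells 5 µM BODIPY C16 in 200 µl RPMI with 0.5 mM BSA for 20 minutes at 37 °C, wash twice cold, stain and acquire immediately. After subtracting each population's autofluorescence, I'll compare within mice, with CD36 stains on cold and warmed aliquots to check for hidden receptor.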